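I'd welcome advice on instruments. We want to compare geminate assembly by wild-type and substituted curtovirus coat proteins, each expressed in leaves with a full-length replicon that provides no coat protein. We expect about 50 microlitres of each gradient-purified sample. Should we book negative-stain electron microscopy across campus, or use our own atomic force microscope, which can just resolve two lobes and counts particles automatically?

Your automatic count would assign an identity from surface contour alone. Different things can raise the same bump, so such counts tend to exaggerate whatever is being sought. Septin proteins purified from bacteria, for instance, carry regular knobs that pass for protein domains but are probably lipid brought along from the cells.

In your samples, two lobes could be one geminate capsid or a double, meaning two separate shells in contact. Among begomoviruses, a protein with a broken geminate interface can make numerous doubles with full-length DNA and still band normally. I can only suspect that your curtovirus mutant will do so, but if it does, your instrument would report successful assembly where there is none.

Book the electron microscope, and prepare both samples identically. Working blind, count as geminate only those pairs whose halves meet along a straight line spanning the particle. Log pairs of rounded outlines as doubles, and keep singles and doubtful cases apart. If the junctions remain indistinct, compare two-dimensional class averages with a known geminate structure before calling them anything more than "paired particles".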